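An electrophysiologist given a channel mutant with its slow gate "held open" would expect every closure to come from the fast gate. In the CLC-0 mutant Y512A, however, slow closures persist and contaminate the fast-gate measurements.

In mice, a genetic stop signal should keep liver cells from making an introduced toxin receptor. Prolonged dosing can cause fibrosis anyway, possibly because traces of receptor are made. Both methods count on a block being total.

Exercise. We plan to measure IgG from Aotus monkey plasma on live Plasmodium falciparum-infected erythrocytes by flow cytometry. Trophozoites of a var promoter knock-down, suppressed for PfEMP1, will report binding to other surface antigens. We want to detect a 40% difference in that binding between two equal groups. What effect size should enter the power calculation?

Solution. This design also presumes a complete block, so anything getting past it joins the measurement. Residual PfEMP1 is the counterpart of the slow closures and the trace receptor. With human sera, it probably supplies half the knock-down's signal. If that holds for monkeys, and PfEMP1 binding is equal between groups, 40% shrinks to 20%, leaving the study underpowered.

Use 40% only with a cleaner target: a matched knockout of the PfEMP1 trafficking protein SBP1, or knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibitor and a wash. This usually removes PfEMP1 but reportedly leaves RIFIN antigens, which 1 mg/mL would cleave. Pilot monkey plasma on mock-treated and digested cells to test the suspicion, and take the variance for your calculation from the digested ones.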